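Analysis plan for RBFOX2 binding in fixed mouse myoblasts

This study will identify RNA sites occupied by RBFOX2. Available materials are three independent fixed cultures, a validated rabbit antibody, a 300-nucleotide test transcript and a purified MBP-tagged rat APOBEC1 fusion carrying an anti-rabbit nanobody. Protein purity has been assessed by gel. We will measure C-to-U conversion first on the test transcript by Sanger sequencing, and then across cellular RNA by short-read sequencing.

All editing will take place at 37 °C in about 20 mM final NaCl, including carryover, with 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Physiological buffer is unsuitable because 75 mM NaCl, like cooling to 25 °C, can leave active enzyme without a Sanger signal.

Because results vary among laboratories, the operator will first check 20, 50, 75 and 150 mM NaCl alongside a no-enzyme control, incubating 1.2 µM fusion with 0.1 µM transcript for 16 hours. Sense-strand T/(C+T) near 25% will indicate success, and values under 5–10% will be considered noise. Any blank will prompt a review of salt and temperature first.

In antibody-labeled cells, binding and washing in PBS on ice will hold the fusion reversibly inactive. Doses will be titrated around 1 µg/mL. Two cold low-salt rinses will precede overnight editing at 37 °C.

We will retain clusters common to all three replicates, subtract buffer-only clusters, and require enrichment of the known RBFOX2 motif over a control without primary antibody.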